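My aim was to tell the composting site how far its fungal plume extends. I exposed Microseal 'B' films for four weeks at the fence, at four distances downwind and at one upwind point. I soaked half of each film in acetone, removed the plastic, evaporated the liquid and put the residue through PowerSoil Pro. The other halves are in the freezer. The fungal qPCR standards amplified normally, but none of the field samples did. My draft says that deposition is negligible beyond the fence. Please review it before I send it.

Please hold the report, because the extraction could explain every negative. Soaking adhesive film in acetone and processing the residue can lose the whole signal, even from abundant spores. A month outdoors should leave some fungal DNA, including upwind. Your standards show only that the PCR works, since they never passed through the soak.

Switching to ethanol or soaking longer is unlikely to help. The reason for the loss is unsettled, but you can avoid it by bead-beating the film itself. Expect about the yield you would get by pipetting those spores directly into the tube. This depends on the glue surviving, and yours is a suitable type.

Before using the frozen halves, dry tenfold spore dilutions onto fresh film overnight. Set up equal doses without film, unused film and reagent blanks. The supporting evidence is slim, so you need your own recovery figure.

For each film extraction, fold a 3 × 1 cm piece so that just the edges touch. Drop it into the kit's bead tube with 800 µL of lysis buffer. Give it three 45-second cycles at 4.5 m/s, separated by 15-second breaks, and put it on ice. Do that twice in all, check for adhesive clumps, and finish purification in about 36 µL.

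Fit Cq = m × log10(copies) + b and report efficiency, 10^(−1/m) − 1. Convert each result to total copies using 10^((Cq − b)/m) × elution volume / template volume. The ratio of film to no-film copies should be close to one, and the smallest dose that always amplifies sets your detection limit.

Then extract several pieces from each saved half to capture uneven settling. Plot copies per square centimetre against distance, and base the plume's reach on where those values approach the upwind background.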